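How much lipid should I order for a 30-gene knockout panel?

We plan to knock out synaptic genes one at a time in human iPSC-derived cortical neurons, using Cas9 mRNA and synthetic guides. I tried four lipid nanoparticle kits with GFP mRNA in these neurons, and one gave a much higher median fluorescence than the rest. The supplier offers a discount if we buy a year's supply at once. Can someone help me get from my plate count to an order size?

Best answer: Hold the order, because you don't yet know which kit edits best. GFP needs one short transcript delivered, while editing needs a long transcript and a guide working together. Even in identical neurons, a severalfold brighter kit can edit half as well, though how often this happens is unknown. Buy small amounts of all four, load them with Cas9 mRNA and one shared guide, and treat at least three wells each at equal doses. Sequence after two weeks and check viability. Size the order once the best editor holds up with fresh particles and a new differentiation.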